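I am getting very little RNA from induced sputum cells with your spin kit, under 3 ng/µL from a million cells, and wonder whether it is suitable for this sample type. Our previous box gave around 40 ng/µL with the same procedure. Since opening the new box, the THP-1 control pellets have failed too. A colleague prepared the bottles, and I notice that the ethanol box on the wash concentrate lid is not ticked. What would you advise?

The likeliest cause is that ethanol was never added to the wash concentrate, so your RNA is washing off the column. Your earlier yields show that the kit suits sputum, and the THP-1 failures point to the reagents.

1. Ask your colleague, and compare the liquid level with the expected volume.
2. If ethanol was omitted, prepare a fresh bottle with 96 to 100% ethanol as labelled. For a partly used bottle, scale the addition to the remaining concentrate. If in doubt, use a fresh one.
3. Test a THP-1 pellet before using more sputum, keeping the remaining lysates at −80 °C.

If that also fails, remake any ethanol used for binding, then send technical support the lot number to request a replacement. Samples already processed will need re-extracting from spare material.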